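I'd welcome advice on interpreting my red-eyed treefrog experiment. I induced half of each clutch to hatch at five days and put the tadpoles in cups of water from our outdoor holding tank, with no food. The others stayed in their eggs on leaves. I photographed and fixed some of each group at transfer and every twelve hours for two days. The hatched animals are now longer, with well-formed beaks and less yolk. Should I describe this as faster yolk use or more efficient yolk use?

Those well-formed beaks suggest your tadpoles could graze, and tank water carries microbes and debris that their unhatched siblings cannot reach. Before choosing either description, examine both groups belly-up under a dissecting microscope, opening any opaque ones. Record yolk, foreign contents and feces separately for every age. Only samples preceding ingestion can support a claim about yolk conversion. If the length advantage emerges later, report greater growth in water, possibly from yolk use, incidental feeding or both. Evidence on such feeding is sparse, and a full gut alone does not show that it caused growth.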